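A cell culturist whose heart explants yield less after the first harvest naturally assumes that the tissue is spent. Yet cells may still be emerging. The harvesting protease has probably removed the dish's adhesive coating, which serum-free medium cannot replace.

A biochemist may similarly read free heads of ATP synthase on a gel as unfinished enzyme. But the Coomassie dye added to move complexes through the gel can itself detach those heads. In each case, damage from preparation is taken for biology.

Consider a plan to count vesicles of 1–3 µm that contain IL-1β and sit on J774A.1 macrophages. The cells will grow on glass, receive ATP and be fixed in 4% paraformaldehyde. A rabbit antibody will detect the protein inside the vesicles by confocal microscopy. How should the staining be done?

Reaching an interior requires a disruptive treatment, and such treatments break weak attachments before strong ones. Here detergent corresponds to the protease or dye, and vesicles to the coating or head. Routine 0.1% Triton X-100 would probably leave cells that seemed to secrete little.

Vesicles cannot be reapplied like a coating, nor detergent omitted like the dye, so the dose must fall. Even 0.01% SDS with 0.004% Triton detaches them. Use 0.0015% SDS with 0.0006% Triton in PBS for 8 minutes at room temperature, give one gentle wash, and keep later solutions detergent-free. Roughly half may still be lost, making the count a lower bound.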